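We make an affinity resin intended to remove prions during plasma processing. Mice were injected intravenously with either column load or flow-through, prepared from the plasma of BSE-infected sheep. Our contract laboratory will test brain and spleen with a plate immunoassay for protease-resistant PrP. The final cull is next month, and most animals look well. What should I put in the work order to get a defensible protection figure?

Add spinal cord immunohistochemistry for every mouse, however well it looks. Intravenous plasma can produce PrP deposits confined to the cord, or transmissible disease without detectable abnormal PrP. Your immunoassay would miss both, flattering the resin if they predominate among flow-through recipients.

Ask the contractor to record limb and tail weakness, then remove the entire cord with its dorsal roots. Have cervical, thoracic and lumbar levels fixed, along with half the brain and spleen, and the remainder frozen. All fixed tissues need PrP staining, and brain and cord need blind vacuolation scoring against age-matched recipients of uninfected plasma.

Count protease-resistant PrP or specific deposits anywhere as infection. Treat unexplained signs or excess lesions alone as suspected disease. An otherwise negative mouse without cord sections is indeterminate.

Report 1 − (flow-through attack rate / load attack rate), with confidence intervals, for immunoassay positives, all infected, and infected plus suspected. Falling protection across these suggests atypical breakthrough. The evidence for these forms is limited, so let your own sections establish whether sheep plasma produces them.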